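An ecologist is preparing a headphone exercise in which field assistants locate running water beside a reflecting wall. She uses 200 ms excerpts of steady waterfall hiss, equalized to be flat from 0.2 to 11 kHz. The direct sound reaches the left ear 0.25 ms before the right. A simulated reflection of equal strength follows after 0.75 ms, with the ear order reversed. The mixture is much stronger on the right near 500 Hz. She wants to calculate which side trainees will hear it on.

The reflection's delay, D, is three times the interaural difference, T, so both ears receive interference notches. Left-ear arrivals occur at 0 and D+T, and right-ear arrivals at T and D. Adding equal copies separated by τ gives the gain |1+exp(−i2πfτ)| = 2|cos(πfτ)| at frequency f.

On the left, τ is 1 ms, placing notches at 500, 1,500 and 2,500 Hz. On the right, τ is 0.5 ms, placing them at 1,000 and 3,000 Hz. The stronger ear therefore alternates, leaving little net pull and making 500 Hz misleading. With D equal to T, the right ear would have no notches and would draw the image.

Both ears share the mean arrival time (D+T)/2, so long-term phase favors neither. Yet each swell within a cochlear band arrives first in the direct sound and lingers in the reflection. Timing thus tends leftward during rises and rightward during falls. Emphasizing rises yields a leftward bias throughout the overlap.

She should predict the left. Since that emphasis is a plausible model rather than an established mechanism, she should confirm the side with a few listeners.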